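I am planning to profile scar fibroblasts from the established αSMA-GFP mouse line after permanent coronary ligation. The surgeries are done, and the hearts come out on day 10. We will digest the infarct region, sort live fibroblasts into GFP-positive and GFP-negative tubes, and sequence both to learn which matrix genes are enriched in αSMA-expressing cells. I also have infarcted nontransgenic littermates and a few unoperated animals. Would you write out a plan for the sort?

A promoter-driven GFP stands in for a protein only when the two mark the same cells, and they can disagree while expression is starting. Around four days after infarction, most αSMA-containing cells are not yet green, so they end up in the negative tube. Your hearts come out on day 10, when you can expect better than 90% agreement in both directions. Go ahead with the live GFP sort.

1. Digest all the hearts in the same way, including the nontransgenic and unoperated controls, and keep the suspensions cold afterward.

2. Stain with a viability dye and your surface panel. Gate on live single fibroblasts, leaving out immune, endothelial and mural cells. The mural exclusion matters because vascular smooth muscle also expresses αSMA.

3. Place the GFP threshold using the infarcted nontransgenic littermates. Use fluorescence-minus-one tubes for the antibodies and the unoperated fibroblasts as the resting baseline.

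4. Collect both fractions from each heart, keep the animals separate, and reserve a small aliquot of each fraction and of the unsorted cells.

5. Do the routine identity check before making libraries. Stain the aliquots for αSMA alongside GFP, and measure Acta2 RNA in the fractions. The day-10 expectation rests on limited evidence from one line, and this confirms it in your hands. In the unsorted fibroblasts, let p be the αSMA-positive share, s the share of those that are green, and v the share of green cells with αSMA. The αSMA-positive share of the negative gate is p(1 − s) / (1 − ps/v). It rises with p, but should fall below a working limit of 10% if about half the fibroblasts are activated.

6. Sequence the fractions and compare them as pairs within each heart.

You can then read the result as αSMA-positive versus αSMA-negative fibroblasts in the day-10 scar. Your design calls for neither a fixed-cell sort nor a different harvest date.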